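An evolutionary biologist would naturally assume that populations sharing a smaller fraction of their mutated genes have evolved less repeatably. But short-lived mutations unique to one population swell the total without adding to the overlap. A treatment rich in these looks less repeatable even if its lasting changes are equally alike.

A radiologist might similarly trust a high dopamine scan score. When scans are scaled to a template, however, small heads acquire oversized target regions. Averaging a fixed number of the brightest points then samples just the core and overstates binding. Both scores carry a passenger.

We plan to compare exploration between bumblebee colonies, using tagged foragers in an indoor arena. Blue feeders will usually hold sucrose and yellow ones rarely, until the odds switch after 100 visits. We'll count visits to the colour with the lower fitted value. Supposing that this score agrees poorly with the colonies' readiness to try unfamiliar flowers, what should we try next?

Look for another trait that generates the counted event. Groups differing in such a trait get reordered by it, and collecting more data only makes the wrong order more precise.

| Case | Intended property | Extra influence | Error |
|---|---|---|---|
| Evolution | Repeatability | Fleeting mutations | Reads low |
| Scans | Binding | Small head | Reads high |
| Bees | Exploration | Colour habit | May read high |

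Colonies most attached to blue could thus be ranked as the keenest explorers. In bees this is a suspicion to test.

After the switch, the lower-valued colour is usually the old favourite, so habit alone can raise the score. Don't simply trim early visits, because habit can linger for dozens of choices after values adjust. Rescore the plateau before the switch, when habit and value agree, and see whether agreement with the flower test improves. In the next experiment, consider adding a third colour, so that some visits are neither best nor habitual. Exploration should include those visits, whereas habit should concentrate on blue.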